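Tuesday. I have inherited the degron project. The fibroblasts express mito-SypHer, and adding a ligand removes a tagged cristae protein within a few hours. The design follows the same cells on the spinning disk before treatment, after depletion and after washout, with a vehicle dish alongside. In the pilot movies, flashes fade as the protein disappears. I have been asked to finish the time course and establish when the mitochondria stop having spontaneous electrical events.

What would show me that they stop? SypHer only reports the alkalinization that accompanies a voltage drop. Its flash rate is the drop rate multiplied by coupling, the share of drops that give a flash. Depletion could erase that response and leave the drops untouched. Using each cell as its own control does nothing to separate these possibilities.

So I need voltage in every movie. I will start with 20 nM TMRM, maintain it through washout, and acquire the 488 nm SypHer and 561 nm TMRM channels concurrently at 37°C, at one frame per second or faster.

Above all, my event list must come from TMRM alone. If I only checked TMRM wherever I saw a flash, I would miss exactly the events in question. I will set a threshold from baseline noise, mark sudden losses that recover, and treat each synchronous region as one event.

Only then will I open SypHer, confirm focus, and look in the same region for a rise above noise starting within about a frame. I expect a peak near two seconds and a duration near eight, but the recoveries need not match.

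Each cell gets two numbers per time point: drops per minute, and drops with flashes divided by all drops. With no drops, frequency is zero and coupling is undefined. I want roughly 60–200 drops per condition from three or more experiments. Falling frequency would implicate initiation. Falling coupling would implicate the pH response, without telling me the mechanism.

The mitochondria must stay polarized and both probes must retain their range. I also need a health check, since early apoptotic stress reduces coupling. Washout provides my rescue once the protein returns, though recovery may be incomplete.

Reports from other groups are mixed, so tomorrow I will test whether untreated parental cells reach around 90% coupling on our microscope.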